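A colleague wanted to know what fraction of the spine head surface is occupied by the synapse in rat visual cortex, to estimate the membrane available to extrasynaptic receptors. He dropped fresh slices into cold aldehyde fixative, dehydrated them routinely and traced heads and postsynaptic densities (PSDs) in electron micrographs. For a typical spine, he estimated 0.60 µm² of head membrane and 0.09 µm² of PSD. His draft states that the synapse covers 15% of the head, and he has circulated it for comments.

The 15% describes the embedded tissue and may be too high for a living spine. Immersion fixation with routine dehydration can contract the head around a PSD that stays the same size. Shrinkage therefore does not cancel in this ratio, and no overall tissue factor can repair it, because that would multiply numerator and denominator equally.

He should adjust the two quantities independently. Reasonable opening values are 1.22 for head diameter, hence 1.49 for membrane area and 1.81 for volume, and 1 for the PSD. His head surface becomes about 0.89 µm², and coverage drops to about 10%. The extrasynaptic membrane grows from 0.51 to about 0.80 µm².

Those factors have only narrow support, in young mouse cortex, and the effect is inconsistent between labs. He should check them in his rats as follows.

1. Put part of each rat's tissue through the existing protocol. High-pressure freeze the rest within minutes of dissection and freeze-substitute it. Use one layer, one resin and one section orientation.

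2. Pick about 300 profiles at random per treatment, accepting those with a PSD, an apposed bouton containing vesicles and no mitochondria. Trace each head's area and follow the curve of its PSD.

3. Search for the number k that, multiplied into the fixed head areas, makes χ² between treatments smallest. With isotropic shrinkage, membrane area scales by k, diameter by √k and volume by (√k)³.

4. Compare the PSD lengths by themselves, and keep their factor at 1 if they agree.

5. Overlay the adjusted and frozen head distributions, rejecting a single factor if any part fails to match. See whether individual rats give similar values.

The revised draft should show coverage before and after adjustment and note that frozen slices can be somewhat swollen. Any neck membrane must be handled separately, as the head factor does not apply to it.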